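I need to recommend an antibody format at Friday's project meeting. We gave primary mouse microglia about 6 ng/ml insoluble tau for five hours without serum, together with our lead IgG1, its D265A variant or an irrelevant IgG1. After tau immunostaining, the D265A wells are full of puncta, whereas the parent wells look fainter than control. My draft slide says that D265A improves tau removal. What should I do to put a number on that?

Change the slide, because your images probably favour the parent. Puncta are tau that has entered cells and has not yet been degraded. An intact IgG1 Fc promotes lysosomal disposal through Fcγ receptors and can cut staining by about half. D265A complexes appear to get in but linger, so poor clearance looks like impressive uptake.

Measure tau spot area above background per viable cell, using a non-mouse detection antibody against a distant epitope. Divide each format's value by the irrelevant IgG1 value from the same preparation to obtain R. Report 1 − R as net lowering, with negative values meaning accumulation. Repeat over 0.01–10 µg/ml in three preparations.

Since both formats share variable domains, epitope masking is an unlikely explanation for the faint wells. Next, give the parent to cells pretreated for 1.5 hours with anti-CD16/CD32, titrated up to about 3 µg/ml, and look for tau to return. That check matters because the mechanism has had little testing. On Friday, claim only lower cellular tau staining in culture.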